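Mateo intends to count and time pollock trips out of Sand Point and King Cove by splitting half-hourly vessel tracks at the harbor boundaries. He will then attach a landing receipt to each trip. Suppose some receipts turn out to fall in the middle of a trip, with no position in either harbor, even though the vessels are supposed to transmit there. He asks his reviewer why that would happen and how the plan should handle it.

Pollock tracks often lack in-port records, and about one trip in eight can be affected at one end or the other. Boundary splitting then misses some calls outright and fuses neighboring trips. The likeliest reason is a gap in transmission, but that is not settled, and misplaced zones or stops between scheduled reports may play a part.

Mateo should verify the receipt dates, then use observer-timed calls to compare reporting intervals at missed visits with those at detected ones. Misses within long silences need gap rules. Misses amid regular reports need corrected zones or, for quick stops, more frequent positions.

His chief change should be to infer calls from distance to harbor, speed and elapsed time, tuned separately for Sand Point and King Cove. Receipts can supply missing end ports wherever the implied speed is feasible, and each boundary should include travel to the dock. Durations built like this generally agree with observers fleet-wide, though they have not been set against polygon-only results. He should split the fused trips before reporting any totals.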